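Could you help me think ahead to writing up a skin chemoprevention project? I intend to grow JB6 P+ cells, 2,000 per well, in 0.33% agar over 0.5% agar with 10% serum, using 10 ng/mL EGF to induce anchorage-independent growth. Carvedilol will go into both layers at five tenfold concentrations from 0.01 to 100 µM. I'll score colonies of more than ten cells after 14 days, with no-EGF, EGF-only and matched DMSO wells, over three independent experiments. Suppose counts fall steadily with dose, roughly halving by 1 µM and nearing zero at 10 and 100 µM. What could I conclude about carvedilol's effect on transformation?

A missing colony could mean a cell that never transformed, one that died, or one that grew too slowly, so toxicity is the first thing to weigh. Carvedilol is a lipophilic amine, and such compounds typically damage membranes, lysosomes and mitochondria at roughly tens of micromolar. Your 10% serum supplies roughly 40 µM albumin, which should bind much of a 1 µM dose and leave a few tenths of a micromolar free. To explain the halving, that would have to kill about half the colony-forming cells, at a level probably tens of times below the toxic range. That is unlikely, even over two weeks. At 100 µM, however, the drug exceeds the albumin and approaches or passes its solubility, so killing is likely. The 10 µM dose is borderline.

Slower growth could also push colonies below your cutoff. Passing ten cells takes only three or four doublings in 14 days, compared with roughly one a day on plastic. Growth in agar is slower, so borderline colonies could drop out, but selectively restraining anchorage-independent growth is part of what you want to measure. General growth arrest at 1 µM is unlikely for much the same reason as killing.

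The dose range also limits claims about mechanism. Carvedilol binds β-receptors at around a nanomolar, so they should be largely occupied by 0.1 µM even with serum present. Inhibition that keeps deepening above that would not establish β-blockade as the cause.

You could conclude that carvedilol dose-dependently inhibits EGF-induced anchorage-independent growth of JB6 P+ cells, the standard measure of promotion in this model, with an IC50 of roughly 1 µM nominal. Rest that claim on 1 µM and below. Include viability and growth measurements in the same serum to document the margin and decide whether 10 µM counts, and treat 100 µM as probably toxic. Prevention of skin tumours would still need testing in animals.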